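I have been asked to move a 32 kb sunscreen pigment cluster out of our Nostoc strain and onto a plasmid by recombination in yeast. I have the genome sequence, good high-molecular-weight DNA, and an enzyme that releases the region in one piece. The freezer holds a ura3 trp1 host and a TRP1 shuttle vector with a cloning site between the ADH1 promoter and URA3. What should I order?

I need efficient recombination with a rare fragment, and I need reclosed vector to die. The cloning site tolerates only about 130 bp, which limits me to 50 bp hooks that may catch nothing. Long arms without URA3 would give me mostly empty plasmid. But the limit applies only between promoter and gene, so I can build this:

backbone – 1 kb left arm – pADH1 – cut site – URA3 – 1 kb right arm – backbone

End joining restores URA3 expression, which is lethal on 5-fluoroorotic acid (5-FOA). Recombination swaps the cassette for my cluster, even with the arms set back from the tips.

I will amplify both arms from within the restriction fragment, preserving their order, their orientation and the outermost genes' promoters. They and a cassette with a short, uniquely cuttable linker will replace the old cassette. After linearizing, I will transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg digested DNA, selecting without tryptophan on 1 mg/ml 5-FOA.

Support for this layout is slim and comes from Streptomyces, so I will check both ends and the middle by PCR, then digest the plasmids.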